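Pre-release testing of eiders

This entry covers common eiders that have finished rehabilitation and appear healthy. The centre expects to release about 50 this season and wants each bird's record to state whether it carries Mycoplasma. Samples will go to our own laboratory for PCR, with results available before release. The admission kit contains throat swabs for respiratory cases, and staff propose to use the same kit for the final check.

1. Swab both the cloaca and the throat of the first 15–20 eiders. A throat swab alone could wrongly clear carriers: in healthy white-fronted and taiga bean geese sampled after shooting, it misses nearly all those found at the cloaca. Whether or not the organisms' preferred habitat accounts for that, live eiders need their own comparison, as their best site could differ.

2. Keep the swabs in separate tubes. Pooling would conceal which site supplied a positive.

3. Run a genus-specific 16S rRNA PCR on each, with positive, negative and inhibition controls, so that assay failure is not mistaken for absence.

4. Count the birds positive only at the cloaca and only at the throat. These are the carriers you would lose by omitting each swab.

5. Record “detected” or “not detected”, with the sites tested. Avoid “Mycoplasma-free”, since a carrier might escape both swabs.

6. Set the routine for the remaining eiders. If cloacal swabs find carriers and throat swabs add few or none, use cloacal swabs alone. In every other case, including no positives at all, keep taking both.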